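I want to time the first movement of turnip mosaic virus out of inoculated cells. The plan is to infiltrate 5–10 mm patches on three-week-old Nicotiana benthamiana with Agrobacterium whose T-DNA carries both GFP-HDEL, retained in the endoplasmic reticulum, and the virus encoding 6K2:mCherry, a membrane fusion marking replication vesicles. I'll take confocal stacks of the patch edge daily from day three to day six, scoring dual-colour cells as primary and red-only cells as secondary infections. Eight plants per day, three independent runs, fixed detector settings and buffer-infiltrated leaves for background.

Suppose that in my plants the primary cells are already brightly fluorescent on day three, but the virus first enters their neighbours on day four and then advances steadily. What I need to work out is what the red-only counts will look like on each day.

Let's start with what gives a cell each colour. A cell receiving the T-DNA makes both GFP-HDEL and virus. The GFP stays in its endoplasmic reticulum, so a neighbour receiving only virus turns red. Because both cassettes share one T-DNA and the primary cells are already bright on day three, we should rarely mistake a primary cell for a red-only one.

Could 6K2:mCherry reach neighbours by itself and give us an early signal? Free mCherry can pass through plasmodesmata, but here it is anchored in membranes and concentrated in replication vesicles. To mislead us, enough would have to cross to resemble an infected cell at settings suited to bright primary cells. A few transferred vesicles or a little cleaved fluorophore would fall well short, and vesicles that cross may be carrying viral RNA anyway. An infected neighbour amplifies its own signal and develops bright puncta and a perinuclear mass, so passive transfer is unlikely to alter our counts.

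We should also allow for the delay between entry and visibility, since the virus must translate and replicate, and mCherry must mature. A rough estimate is several hours. It would need to approach a day to shift the whole curve by one sampling point. With daily imaging, it mainly makes the day-four count depend on how early that day the virus crossed.

So we expect essentially no red-only cells on day three, despite bright dual-colour cells. On day four we should see the first few, immediately beside primary cells, although very late entry could leave them too faint until the next session. Day five should give clearly more, and day six more again, as the red-only band widens beyond the patch edge. Your design should recover the onset at about day four, to within its one-day resolution.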